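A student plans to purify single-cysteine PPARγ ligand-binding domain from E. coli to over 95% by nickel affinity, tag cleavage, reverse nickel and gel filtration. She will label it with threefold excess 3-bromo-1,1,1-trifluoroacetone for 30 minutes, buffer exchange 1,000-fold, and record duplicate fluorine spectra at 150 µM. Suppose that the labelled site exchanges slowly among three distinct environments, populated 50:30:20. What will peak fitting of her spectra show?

In slow exchange, each environment gives its own resonance, with an area proportional to its population. The three fluorines of the label are equivalent, and the attached ketone is predominantly hydrated in water, so each environment should contribute one line.

Residual bacterial proteins could also take up label and add signals. To mimic even the smallest state, however, they would need to supply roughly 30 µM of labelled cysteine at one chemical shift. After nickel, reverse nickel and gel filtration, contaminants total under 5% of the protein, and their accessible cysteines are spread across different proteins and sites. They are much more likely to give a weak background than a 20% peak.

Unreacted reagent is a smaller concern. If labelling is done near 150 µM protein, about 300 µM remains, and the exchange reduces this to roughly 0.3 µM. That is about 0.2% of the protein signal, giving at most a tiny sharp line.

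Provided the shifts are resolved and the recycle delay allows relaxation, fitting should show three peaks with areas close to 50:30:20 in both spectra. Their widths may differ, so populations should be taken from areas rather than heights.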